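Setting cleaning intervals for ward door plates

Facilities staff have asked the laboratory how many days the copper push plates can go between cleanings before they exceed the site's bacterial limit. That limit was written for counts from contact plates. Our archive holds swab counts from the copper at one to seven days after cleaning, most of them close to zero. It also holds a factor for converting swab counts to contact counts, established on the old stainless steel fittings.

A swab count comes from cells that survive copper, then rubbing and vortexing. Injured cells probably die during this handling but recover when pressed onto gel. Contact counts on copper can thus be 100–1,000 times higher, even though the methods nearly agree on steel.

1. Set aside the steel factor, because it could make failing plates appear to pass.
2. Sample separate, equal areas of copper and steel by both methods. Match time since cleaning, medium and incubation so that these cannot explain a difference.
3. Plate all the swab liquid, because blanks are likely. Record zeros as below detection and the resulting gaps as lower bounds.
4. For each material, calculate G = mean log10(contact count) − mean log10(swab count). G(copper) − G(steel) isolates the effect specific to copper.
5. Set the interval from new contact counts, since the limit is defined that way. Never pool them with swabs, and do not convert archived zeros.

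The expected gap rests on limited laboratory evidence. Spores or freshly deposited cells may narrow it, so measure each product locally.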